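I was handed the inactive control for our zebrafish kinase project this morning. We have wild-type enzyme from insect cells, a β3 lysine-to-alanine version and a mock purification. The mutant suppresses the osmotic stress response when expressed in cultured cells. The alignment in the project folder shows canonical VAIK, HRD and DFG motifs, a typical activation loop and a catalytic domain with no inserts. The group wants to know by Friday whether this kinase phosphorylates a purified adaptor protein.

Can I use the mutant already in the freezer? I would hesitate if this were a divergent kinase, especially a DYRK with altered conserved motifs or large inserts in its core. Such an enzyme can keep around half its activity after losing the lysine, even while acting as a strong dominant negative. How often that happens is unclear, but it would justify making several mutants and assaying them before choosing one.

Our alignment shows none of those features. The motifs are canonical, the loop is ordinary and the core is uninterrupted. I expect the lysine mutant to sit near background, so I will use it and order no further constructs.

Here is the work for the week.

1. I will run both proteins on a stained gel to check that they are intact and to match their concentrations.
2. I will do a short time course with wild type, adaptor, magnesium and labelled ATP, then pick a time within the linear range.
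3. I will set up the adaptor with wild type, with an equal amount of mutant and with a matching volume of mock. A kinase-only lane will show where any autophosphorylation runs, and an adaptor-only lane will reveal activity carried in with the substrate.
4. I will run the set three times, take unsaturated exposures and quantify the adaptor band.
5. I will subtract the mock signal and compare wild type with mutant.

If the adaptor is labelled by wild type while the mutant and mock lanes stay near blank, I will report that our kinase phosphorylates it in vitro. The mutant lane will document the control's inactivity as part of the same experiment. The stress-response result can go in the report as a separate cellular observation. I will thaw the aliquots and run the first gel this afternoon.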